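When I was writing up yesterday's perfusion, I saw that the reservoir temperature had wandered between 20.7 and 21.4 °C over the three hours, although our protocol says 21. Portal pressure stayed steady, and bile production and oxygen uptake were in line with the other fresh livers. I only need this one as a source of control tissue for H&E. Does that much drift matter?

No, that drift doesn't matter. Staying within 0.4 °C of the set point is ordinary temperature control and won't produce any change you could see on H&E. The steady pressure, bile production and oxygen uptake all support using this liver as a control. Record it as 21 °C (range 20.7 to 21.4 °C) and process the tissue as usual.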